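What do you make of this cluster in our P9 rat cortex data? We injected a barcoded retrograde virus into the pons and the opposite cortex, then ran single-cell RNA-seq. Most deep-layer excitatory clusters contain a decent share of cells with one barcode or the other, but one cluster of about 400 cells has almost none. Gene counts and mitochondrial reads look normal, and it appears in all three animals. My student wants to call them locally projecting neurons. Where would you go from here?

My first guess is layer 6 corticothalamic neurons, which project to neither of your injection sites. Missing barcodes cannot establish local projection, because these cells may simply send their axons somewhere you did not inject.

Start with the data you have. Foxp2, Tbr1, Tle4 and Syt6 would support corticothalamic identity, Ccn2 (Ctgf) and Cplx3 would suggest layer 6b, and Tshz2 with Slc17a8 would suggest layer 5 near-projecting neurons, the closest match to your student's idea. Confirm that the cluster is excitatory with Slc17a7 versus Gad1 and Gad2. Mapping to a mouse cortical reference will help, allowing for age and species.

If it instead looks like a callosal or pontine-projecting type, consider viral tropism or axons that missed the injection sites or had not yet arrived. Retrograde AAV, for example, labels corticothalamic neurons poorly, so tropism matters for the follow-up too. Normal quality metrics and presence in all three animals make a technical cluster unlikely.

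Then inject a conventional tracer such as CTB into the matching thalamic nucleus, or whichever target the markers suggest, and combine it with in situ hybridization for two cluster markers. Interpret a negative cautiously: in mouse pups, the earliest-born deep neurons can escape both callosal and small internal capsule injections, though this may differ in rats or with direct thalamic injections. If the likely targets come up negative, sparse labeling and axon reconstruction would be the direct test of local projection. Until then, name the cluster by its markers.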